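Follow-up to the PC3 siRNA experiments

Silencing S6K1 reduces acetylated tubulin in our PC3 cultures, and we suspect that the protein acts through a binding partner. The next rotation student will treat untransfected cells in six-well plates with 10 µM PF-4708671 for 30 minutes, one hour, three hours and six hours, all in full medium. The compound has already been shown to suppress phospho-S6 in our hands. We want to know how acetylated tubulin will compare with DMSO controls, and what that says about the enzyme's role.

Most people would first blot phospho-S6 and tubulin alone, expecting flat acetylation because the protein is still there to bind its partner. Expect a progressive decline instead. The compound drives up Thr389 phosphorylation on the kinase it inhibits, and the form thought to support acetylation is dephosphorylated and cytoplasmic. A binding function could be lost with no loss of protein.

1. Chart S6K1 abundance, activity, phosphorylation and location for siRNA, drug and starvation. This exposes the differences: siRNA removes the protein, starvation dephosphorylates it, and the drug produces a hyperphosphorylated form reported to favor the nucleus.
2. Give every time point its own DMSO well, because baseline acetylation may drift. Add 1, 3, 10 and 20 µM wells at three hours to test dose dependence.
3. Starve separate wells, because the compound cannot serve as a stress control.
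4. Blot each lysate for phospho-Thr389, phospho-S6 and acetylated tubulin, plus total S6K1, S6 and α-tubulin. The totals separate changes in modification from changes in amount.
5. Normalize acetylated tubulin to α-tubulin and divide by the matching DMSO value. Take the size of the decline from these numbers, as there is no accepted benchmark.
6. Verify that phospho-S6 and acetylation drop while phospho-Thr389 builds. The phospho-S6 drop is what shows inhibition. Starved wells should lose both phosphorylation signals and gain acetylation.
7. Run siRNA and siRNA-resistant rescue samples alongside, since the drug should resemble the knockdown. Remember that S6K2 may soften the knockdown effect.
8. Hold off on concluding that catalysis is required, because activity and phosphorylation changed together. Treat S6K1-deficient cells to check specificity, fractionate cells to check location, and compare kinase-dead, non-phosphorylatable and phosphomimetic rescue.

The expected decline rests on sparse data, and the outcomes of step 8 are unknown. The prediction excludes mTORC1 inhibitors, and any substitute S6K1 inhibitor needs its own Thr389 blot.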